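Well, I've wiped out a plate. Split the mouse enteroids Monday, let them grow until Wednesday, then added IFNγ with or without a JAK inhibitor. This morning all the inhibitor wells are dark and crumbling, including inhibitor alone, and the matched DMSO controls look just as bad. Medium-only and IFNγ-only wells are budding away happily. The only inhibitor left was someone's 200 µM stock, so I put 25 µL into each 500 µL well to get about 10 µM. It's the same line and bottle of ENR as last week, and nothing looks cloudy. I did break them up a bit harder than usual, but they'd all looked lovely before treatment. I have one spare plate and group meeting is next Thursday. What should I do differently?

It's almost certainly the DMSO. Adding 25 µL to 500 µL gives nearly 5%, and your vehicle controls died too. The healthy wells clear your harder split.

Get fresh inhibitor and make a 10 mM stock, so 10 µM means 0.1% DMSO. Premix it into medium and match DMSO across conditions. If it can't arrive in time, the old stock gives 1 µM at 0.5% DMSO, which is usually tolerated and often enough for ruxolitinib or baricitinib.

Split part of the spare plate now, keeping some as backup, and test 0.5% DMSO on a leftover well for 48 hours. Treat by Monday, adding inhibitor an hour before IFNγ, and image Wednesday. Since IFNγ alone left them budding, collect RNA at six hours for Irf1 qPCR to show the inhibition at group meeting.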